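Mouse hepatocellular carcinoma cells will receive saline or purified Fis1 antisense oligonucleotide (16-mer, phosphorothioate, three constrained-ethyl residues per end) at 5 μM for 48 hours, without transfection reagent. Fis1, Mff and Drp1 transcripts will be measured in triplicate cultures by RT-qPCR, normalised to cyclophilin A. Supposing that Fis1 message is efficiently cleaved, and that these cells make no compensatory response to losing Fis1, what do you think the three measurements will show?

This oligonucleotide is a gapmer, whose ten central DNA residues direct RNase H1 to cut the complementary Fis1 message. Mff and Drp1 have unrelated sequences, so with no compensatory response, their transcripts have no targeted route to change.

A saline control does not separate sequence effects from those of the chemistry, which raises the question of whether 5 μM phosphorothioate could shift these genes by itself. That would require enough stress to move them relative to cyclophilin A. Low micromolar doses for two days are ordinary for free uptake, in which only a small fraction escapes the endosomes, and there is no transfection lipid or crude synthesis residue to add toxicity. Normalisation also cancels any general change in RNA yield. Remaining nonspecific shifts should be small beside efficient cleavage.

Fis1 mRNA should fall sharply, to roughly 10–20% of the saline level or lower, while Mff and Drp1 remain near 100%, within the usual scatter of triplicate cultures.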